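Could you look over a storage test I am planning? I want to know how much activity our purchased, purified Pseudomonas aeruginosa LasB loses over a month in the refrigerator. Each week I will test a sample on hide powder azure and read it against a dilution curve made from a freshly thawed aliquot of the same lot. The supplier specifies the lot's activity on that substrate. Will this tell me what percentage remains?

Yes, it will. Hide becomes unreliable when comparing culture filtrates of lasR mutants with their parents, because in some clinical backgrounds it misses a loss that casein and elastin reveal. You have one purified enzyme that digests hide, calibrated against itself, so neither strain background nor an enzyme mixture is involved.

Subtract a buffer blank, keep incubation conditions constant, and stay within the responsive range of your curve. Convert each reading to activity, divide by the starting activity, and multiply by 100. Go ahead with hide.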